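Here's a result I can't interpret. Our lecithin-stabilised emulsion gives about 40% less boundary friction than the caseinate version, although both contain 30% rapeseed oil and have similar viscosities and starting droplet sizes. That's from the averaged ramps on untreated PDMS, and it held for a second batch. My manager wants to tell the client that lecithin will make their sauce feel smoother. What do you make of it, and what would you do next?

The difference is probably real, but it doesn't yet show a smoother sauce. Most likely, lecithin droplets coalesce more readily and spread oil over the hydrophobic PDMS. Alternatively, lecithin itself forms a better boundary film. Saliva could change either effect.

I'd first check individual ramps, since averaging can hide friction falling as oil accumulates. Compare first ramps from fresh loadings, which are closest to the intact emulsions. If the gap only opens later, it may reflect breakdown during the test. Then run each emulsifier without oil, and oil alone. If the gap persists without oil, adsorption is implicated. If only the lecithin emulsion approaches pure oil, and its droplets grow during rubbing, coalescence is likelier.

Next, repeat on saliva-coated PDMS at 37 °C, and run a blind paired smoothness comparison of the actual sauces with 40 or more tasters. Meanwhile, if the gap holds on first ramps, your manager can say, "Lecithin reduced friction by about 40% in our laboratory test and merits sensory testing."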